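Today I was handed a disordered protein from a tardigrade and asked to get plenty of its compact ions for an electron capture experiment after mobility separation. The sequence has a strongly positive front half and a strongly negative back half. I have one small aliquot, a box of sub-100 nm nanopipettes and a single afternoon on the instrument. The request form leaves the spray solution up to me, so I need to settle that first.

Normally I would use 150 mM ammonium acetate, perhaps with NaCl to tighten the ions, but both would screen the attraction between these halves. The chain would open in solution and spray at higher charge, and sodium adducts would not undo that. I will therefore keep total ionic strength low, starting near 20 mM ammonium acetate without NaCl, and pick an intense, low-charge ion with compact mobility. The evidence comes from only one protein, so I will spare a little sample for a saltier comparison across all charge states.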